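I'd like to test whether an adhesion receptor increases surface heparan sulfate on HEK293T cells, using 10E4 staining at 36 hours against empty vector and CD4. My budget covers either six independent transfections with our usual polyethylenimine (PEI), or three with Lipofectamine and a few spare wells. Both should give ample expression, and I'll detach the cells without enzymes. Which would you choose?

The options differ in more than sample size, because a delivery method can alter the property you want to measure. Your controls then describe a disturbed cell, and a protein that simply keeps things normal stands out as though it had added something.

PEI is such a method: it attaches to heparan sulfate proteoglycans and encourages their removal from the surface. If your receptor hinders that, it will stain above empty vector and CD4 despite identical dosing, and six repeats would persuade you of an increase that resting cells never show. This probably happens with ephrin-B1. For your receptor it is only a suspicion, but the PEI design couldn't dispel it.

Choose Lipofectamine, and spend the spare wells on untreated cells in every run. Harvest them with the rest and compare them with empty vector first, as cationic lipids can interact with proteoglycans too. If the lipid lowers staining, move to electroporation or a stable inducible line. If it doesn't, ask whether the receptor's background-subtracted median exceeds both controls and the untreated cells. That is the result that would support a real increase.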